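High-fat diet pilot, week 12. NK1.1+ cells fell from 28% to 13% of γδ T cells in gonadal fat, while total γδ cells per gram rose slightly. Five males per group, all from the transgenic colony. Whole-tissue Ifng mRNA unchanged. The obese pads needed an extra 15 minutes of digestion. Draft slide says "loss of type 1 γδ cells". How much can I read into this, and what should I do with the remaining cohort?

You can say that NK1.1+ cells make up a smaller share of the γδ cells you recovered, but not yet that type 1 cells are lost. I'd retitle the slide "Lower NK1.1+ frequency among adipose γδ T cells", show all five mice per group and note the unequal digestion.

My first bet is dilution by type 17 cells, which dominate gonadal fat and are NK1.1-negative on B6. Calculate NK1.1+ and NK1.1-negative cells per gram and per whole pad for each mouse. Your figures suggest roughly half as many NK1.1+ cells per gram, but if the obese pads weigh two or three times as much, the number per pad is unchanged or higher.

Check the colony's background too, as many transgenics are made on FVB/n. NK1.1 favours CD27+ type 1 cells in C57BL/6J, but tends to favour CD27-negative type 17 cells in FVB/n lung and lymph nodes, so you could be naming the wrong subset. Fat may differ, so plot NK1.1 against CD27 in your own pads. BALB/c and 129 don't stain for NK1.1, so incomplete backcrossing could also distort a small group.

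Next comes digestion, which is completely confounded with diet and could affect staining or recovery. Check viability and NK1.1 intensity on NK cells in your existing files, as dimmer staining in the obese samples would point to an artefact. Even on B6, NK1.1 marks only some type 1 cells and changes with activation. The flat Ifng doesn't help either way, because NK cells, ILC1s and αβ T cells contribute much of it.

Before using the remaining cohort, split spare fat and digest it for both durations, with splenocytes treated alongside. Make sure transgene status is balanced between diets.

Then process both diets together, with weighed pads, the same enzyme volume per gram, one digestion time and counting beads. Add CD27 and CD44 to define the subsets, and stain for IFNγ and IL-17A after four hours of PMA, ionomycin and brefeldin A. If cells are scarce, use T-bet and RORγt without stimulation. Make type 1 cells per pad your primary outcome, ideally with eight to ten mice per group across several cages. If that number falls by both CD27 and functional markers, you can call it a loss.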